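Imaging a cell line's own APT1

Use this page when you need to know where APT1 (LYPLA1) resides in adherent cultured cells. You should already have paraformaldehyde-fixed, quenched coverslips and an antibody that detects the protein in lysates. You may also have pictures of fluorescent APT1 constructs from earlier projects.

1. Replace permeabilization with 30 minutes in 5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0. Mild detergent can leave endogenous APT1 invisible.
2. Heat the submerged coverslips at 95°C for 5 minutes. Denaturation probably uncovers the epitope.
3. Cool and wash three times in PBS before blocking and staining, because leftover SDS damages antibodies.
4. Expect mostly mitochondria. Fluorescent tags apparently cause the familiar Golgi and plasma membrane pattern, so never optimize toward it.
5. Compare against Triton, with depleted cells in both conditions, because retrieval has not worked everywhere.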